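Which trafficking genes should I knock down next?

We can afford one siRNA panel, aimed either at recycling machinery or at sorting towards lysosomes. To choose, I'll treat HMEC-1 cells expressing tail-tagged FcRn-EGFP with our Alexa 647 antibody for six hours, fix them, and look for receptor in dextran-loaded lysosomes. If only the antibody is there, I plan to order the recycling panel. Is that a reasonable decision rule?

Most people would start with that overlay, and it could buy you the wrong panel. In your system, GFP can be missing from antibody-containing dextran compartments after fixation, even in neutral buffer, while the same treatment gives visible GFP and antibody in LAMP-1 compartments of permeabilized cells. Residual acidity could be quenching the tag. Alternatively, it could be digested in mature lysosomes but intact in late endosomes, which LAMP-1 also labels.

Base the purchase on this procedure, which works in practice, though no same-marker comparison has singled out the detergent as the reason:

1. Prepare antibody-treated cells, no-ligand controls and untransfected controls.
2. After six hours, fix at room temperature in 3.4% paraformaldehyde for 15 minutes.
3. Permeabilize for 20 minutes, also at room temperature, using neutral PBS with 0.25 mg/mL saponin.
4. Incubate with 10 μg/mL anti-LAMP-1, wash, and add a spectrally separate fluorescent secondary in 0.25 mg/mL saponin.
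5. Wash, image in neutral buffer, and score GFP with antibody in LAMP-1 structures. Record these as late endosomes/lysosomes.

If your gene choices depend on lysosomes specifically, continue:

6. Load fresh cells with red fixable dextran and your antibody, then fix. Load no-saponin and untransfected controls identically.
7. Image lysosomes containing both labels, apply saponin, and reimage those same lysosomes without changing settings.
8. Subtract background and compare the changes. A rise exceeding both controls shows that GFP was masked, without identifying what masked it. No change decides nothing, since digestion and recycling both leave darkness.

If receptor accumulates with antibody in the late compartments, order the panel for sorting towards lysosomes. If everything stays dark, hold the order and repeat with shorter treatments or lysosomal protease inhibitors, keeping the saponin step.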